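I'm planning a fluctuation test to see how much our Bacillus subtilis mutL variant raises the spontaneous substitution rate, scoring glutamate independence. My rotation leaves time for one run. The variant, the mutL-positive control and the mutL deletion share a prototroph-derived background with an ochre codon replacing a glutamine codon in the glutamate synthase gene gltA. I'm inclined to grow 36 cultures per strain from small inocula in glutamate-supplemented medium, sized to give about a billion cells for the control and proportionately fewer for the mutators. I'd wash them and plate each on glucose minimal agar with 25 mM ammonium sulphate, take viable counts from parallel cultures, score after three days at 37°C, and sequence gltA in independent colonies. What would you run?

Your reporter suits the question. Restoring glutamine from TAA to CAA requires a transition, the kind of substitution that loss of mismatch repair raises most strongly. Other sense codons and ochre suppressor tRNAs may also permit growth, but these generally arise by substitution too, and sequencing will distinguish changes at the codon from events elsewhere.

A metabolic bypass would be more misleading, but I think it unlikely to dominate. The glutamate dehydrogenases of B. subtilis work essentially in the degradative direction, so even frequent reactivation of cryptic gudB, if your background carries it, should not replace glutamate synthase on glucose and ammonium. Glutamate carryover could allow extra divisions on the plate, but washing should leave little, and the viable counts will account for differences in culture yield.

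The main uncertainty is the number of events. If the control reverts at a few times ten to the minus ten per division, a billion cells gives a few tenths of a mutation per culture, or around ten events across the set. That is only a rough guess, but it would determine the rate to within about twofold, enough to detect a substantial defect though perhaps not a subtle one. Your scaling for the variant need not be exact, because a likelihood fit uses the full distribution of counts and still works when no plates are empty.

I would run it as you describe, with 36 cultures per strain, plating each whole and scoring at three days. Fit the counts, including zeros and jackpots, by Luria–Delbrück maximum likelihood using each strain's own final cell number. Report the variant's fold increase at this reporter with its confidence interval, alongside the deletion's, so that readers can see how close it comes to complete loss of MutL.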